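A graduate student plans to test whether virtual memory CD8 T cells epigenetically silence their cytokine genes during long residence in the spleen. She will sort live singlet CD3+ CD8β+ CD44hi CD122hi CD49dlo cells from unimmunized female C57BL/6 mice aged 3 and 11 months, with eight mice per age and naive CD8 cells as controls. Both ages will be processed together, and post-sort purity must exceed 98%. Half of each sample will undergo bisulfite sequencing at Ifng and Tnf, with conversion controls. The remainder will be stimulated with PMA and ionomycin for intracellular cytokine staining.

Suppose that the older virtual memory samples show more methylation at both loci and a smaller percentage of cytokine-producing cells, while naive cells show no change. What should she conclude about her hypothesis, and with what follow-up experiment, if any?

More methylation alongside fewer cytokine producers is what silencing predicts, so the first question is whether handling could produce that pattern. Joint processing, conversion controls and unchanged naive cells make a general technical artifact unlikely. The CD3 and CD8β antibodies can deliver signals during sorting, but a brief, cold exposure is unlikely to methylate two loci. PMA and ionomycin bypass the receptor, so receptor blockade is also a poor explanation. They can kill fragile cells, which might reduce the older responders, but that cannot explain methylation in the unstimulated half.

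Now consider what the gate collects. Low CD49d excludes most conventional memory cells, but high CD44 and CD122 also capture Ly49-positive regulatory CD8 cells (though results differ between labs on how much these distort comparisons) and can include clones that expand with age. If a subset that was always more methylated becomes more common, both measurements shift without any cell silencing anything. Even 98% purity cannot help, because these cells fall inside the gate.

Notice also that she knows only the age of the mice. Virtual memory cells divide, recirculate and are replenished from naive cells, so a cell in an older spleen may be a recent arrival. She can confidently conclude that the population changes with age, but silencing during long residence remains unproven.

The follow-up therefore needs to date the cells. Transfer into irradiated hosts would itself drive proliferation and a memory-like phenotype, while a dye would fade with division. A heritable reporter activated by Cd4-CreER avoids both problems by marking a wave of future CD8 cells in the thymus. Tamoxifen can disturb the thymus and estrogen signaling, so every group needs the same pulse and at least a month to recover.

She should label mice at two months and repeat her assays on marked cells at three and eleven months, alongside eleven-month-old mice labeled at ten months. She should separate cells by Ly49 expression and check receptor diversity for clonal takeover. Changes confined to the long-labeled, still diverse cohort would support silencing with cell age, whereas changes in both older groups would implicate the aging host. Neither result would establish that the time was spent in the spleen.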